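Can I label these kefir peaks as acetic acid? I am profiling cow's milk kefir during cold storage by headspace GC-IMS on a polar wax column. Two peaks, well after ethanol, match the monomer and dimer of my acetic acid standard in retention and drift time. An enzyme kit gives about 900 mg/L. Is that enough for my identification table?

Matching both coordinates to a standard run under the same conditions is the usual approach, and here it is sound. Label them as acetic acid monomer and dimer.

That reasoning can fail on 5%-phenyl columns, where the acid elutes early, near ethyl acetate and diacetyl. Yeast-containing ferments can supply both aromas, which may mimic the acid while the acid itself goes unseen, even around 700 mg/L. Experience differs between laboratories, so users of those columns should run all three standards and test a low-yeast product with at least as much acid. A diacetyl overlap may call for a drift tube near 120 °C or a polar column.

You already use a polar column. Wax retains acetic acid far longer than either aroma compound, so neither can account for your peaks. You have no reason to change the temperature or find extra control products.

Check the match against the standard in your normal batch run, record both coordinates, and list the concentration as coming from the enzyme kit.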